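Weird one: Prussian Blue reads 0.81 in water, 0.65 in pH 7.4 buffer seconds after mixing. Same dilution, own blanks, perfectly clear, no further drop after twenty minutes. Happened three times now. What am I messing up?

Probably nothing. Going from water to pH 7.4 reversibly shifts Prussian Blue's band to shorter wavelengths and lowers it within seconds, probably because water bound to surface iron loses a proton. Your instant 20% drop fits that. Degradation at this pH takes hours, and aggregation would usually keep drifting.

To check, scan both from 500 to 900 nm and look for the shift. Then return a freshly buffered sample to your water sample's pH with dilute acetic acid, correcting for volume. If the particles are albumin-coated, avoid stopping near pH 5, where they aggregate and scattering inflates the reading. Recovery supports a reversible pH effect. If it stays low, try water with matching salt: the same drop there points to the ions, while no drop suggests the buffer rapidly dissolves a small fraction.

For stability measurements, use the immediate buffer reading as 100% and report the 20% offset separately. For concentrations, make your standards fresh in that buffer.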